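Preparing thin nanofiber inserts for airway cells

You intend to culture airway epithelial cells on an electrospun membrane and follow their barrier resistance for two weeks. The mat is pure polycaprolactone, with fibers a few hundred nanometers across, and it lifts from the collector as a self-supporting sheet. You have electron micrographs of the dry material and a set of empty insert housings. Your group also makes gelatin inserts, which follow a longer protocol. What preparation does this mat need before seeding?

Most people would first cut the sheet, mount it, disinfect it and wet it with medium. That is the correct approach here.

Extra preparation becomes relevant when the membrane is thin gelatin. Untreated gelatin fibers dissolve in culture, so they are commonly crosslinked in glutaraldehyde vapor, whose humidity can make them swell and run together. If bare gelatin fuses or is too delicate to mount, a thick underlayer of polyvinylpyrrolidone fibers is worth trying. The gelatin on top stays fibrous during a 60–120 minute exposure at room temperature, and the underlayer can be dissolved after mounting.

Check the composition before borrowing that procedure. Your mat contains only polycaprolactone, which is insoluble in water and needs no protection from humid air. It also has none of the amine groups that glutaraldehyde links in gelatin, so the vapor would serve no purpose. Since the sheet supports itself, it needs no temporary carrier either.

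Mount it directly, disinfect and prewet it by your usual polycaprolactone procedure, apply your normal attachment coating if the cells need one, and seed.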